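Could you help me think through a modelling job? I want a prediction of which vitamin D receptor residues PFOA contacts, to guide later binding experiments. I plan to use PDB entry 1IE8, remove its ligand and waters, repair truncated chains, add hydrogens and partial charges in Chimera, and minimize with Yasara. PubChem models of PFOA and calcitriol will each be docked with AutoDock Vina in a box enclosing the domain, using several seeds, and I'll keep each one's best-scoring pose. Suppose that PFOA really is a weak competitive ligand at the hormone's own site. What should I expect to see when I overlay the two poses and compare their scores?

A box covering the whole domain could let either ligand settle in an irrelevant surface groove. However, 1IE8 is an agonist-bound structure, so removing its ligand leaves a preformed, buried, largely hydrophobic cavity, which Vina tends to favour strongly over shallow sites. Ordinary minimization should barely alter it, several seeds reduce the chance of missing it, and calcitriol's known binding mode gives you a built-in check. Misplacement is therefore unlikely here.

Calcitriol should span the pocket, with its A-ring hydroxyls near Ser237, Arg274, Tyr143 and Ser278, and its 25-hydroxyl between His305 and His397. PFOA is smaller and will make fewer contacts. Its carboxylate will probably sit near Arg274 and Ser237, with its fluorinated tail along residues such as Leu233, Val234 and Trp286, although its orientation is less certain than its site.

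Expect overlapping poses in the hormone pocket, with PFOA filling part of calcitriol's space, sharing several contact residues and scoring less favourably: roughly −7 to −9 kcal/mol against −11 to −13, best read as a ranking.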